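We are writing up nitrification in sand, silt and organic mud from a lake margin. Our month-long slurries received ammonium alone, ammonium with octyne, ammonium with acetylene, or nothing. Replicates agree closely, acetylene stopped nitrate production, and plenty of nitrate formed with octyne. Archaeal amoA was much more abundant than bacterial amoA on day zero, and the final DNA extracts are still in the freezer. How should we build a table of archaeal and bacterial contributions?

Run amoA qPCR for both groups on those final extracts before building the table. The deciding question is whether bacterial copies increased in the octyne slurries. Provided these bacteria grow only by ammonia oxidation, an increase means that some of the nitrate you would credit to archaea is theirs.

A standard dose can leave much of the bacterial activity intact in sediment, and your present checks cannot exclude that. Replicates can all be equally underinhibited, acetylene says nothing about how well octyne worked, and abundant archaea may oxidize little. If archaea grew just as well under acetylene, their growth was probably unrelated to nitrification.

Where bacteria escaped, fit all four treatments together. Give each group an oxidation rate r = f × vmax × B × C/(K + C) and growth dB/dt = Y × r − k × B. Here f is remaining activity, vmax maximum rate per cell, B cell density, C ammonium, K half-saturation, Y yield and k decay. Estimate bacterial f under octyne independently for sand, silt and mud. Tabulate each group's integrated uninhibited rate, flagging any sediment whose nitrate or gene counts fit poorly.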